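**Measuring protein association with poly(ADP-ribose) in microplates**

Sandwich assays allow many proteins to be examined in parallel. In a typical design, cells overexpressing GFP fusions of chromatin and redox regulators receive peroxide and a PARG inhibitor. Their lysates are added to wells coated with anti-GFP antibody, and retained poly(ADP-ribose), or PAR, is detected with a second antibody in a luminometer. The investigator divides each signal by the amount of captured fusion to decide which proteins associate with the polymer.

Each well depends on its own culture for PAR, and normalizing to captured protein does not correct for that supply. Some stress regulators reduce it. Overexpressed CHD6, for example, leaves cells with little PAR after peroxide, even when degradation by PARG is blocked. A dark well may therefore contain a good binder that had nothing to bind.

The first measurement should accordingly be total PAR. Each fusion is compared with GFP alone after an hour in 5 µM PARG inhibitor, with and without 1 mM peroxide. Suppression cannot be assumed from a protein's function, and fusions that preserve induction can remain in the plate assay.

For those that suppress it, the capture is reversed. Biotin-PAR is immobilized on streptavidin beads, spare sites are quenched with biotin, and extract from unstressed cells is added with protease, PARP and PARG inhibitors. After two hours at 4°C, the beads are washed and their eluates blotted for GFP. Biotin-only beads and GFP alone define background, while a known binder verifies the reagents. Signal above background indicates association, which may be indirect.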